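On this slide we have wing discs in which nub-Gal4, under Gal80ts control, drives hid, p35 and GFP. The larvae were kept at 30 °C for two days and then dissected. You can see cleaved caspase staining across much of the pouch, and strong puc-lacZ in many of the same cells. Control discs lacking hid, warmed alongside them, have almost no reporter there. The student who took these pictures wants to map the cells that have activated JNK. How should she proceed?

She can score the images she has. Long inductions mislead when cells get far into apoptosis and lose the reporter, leaving only survivors labeled. That is when you want about six hours of induction and six of recovery. But her discs express p35, which blocks death, and the resulting undead cells keep their reporter even while staining for cleaved caspase. Two days is also ample time for β-galactosidase to accumulate. So she outlines the GFP domain, sets the baseline from her controls, and maps the cells with puc-lacZ above it.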